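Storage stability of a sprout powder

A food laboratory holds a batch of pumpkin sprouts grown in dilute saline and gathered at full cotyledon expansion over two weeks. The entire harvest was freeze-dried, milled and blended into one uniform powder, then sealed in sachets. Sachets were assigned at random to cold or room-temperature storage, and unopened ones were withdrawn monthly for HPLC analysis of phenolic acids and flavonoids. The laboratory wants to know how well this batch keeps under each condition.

A harvest spread over two weeks deserves a moment's thought. When a treatment is applied to growing sprouts, fast and slow developers should be sampled separately. They may differ in phenolics at the same visible stage and react differently to the treatment, which may also alter how much each contributes to the sample.

Here, however, the treatment began after blending. Every sachet started with the same proportions of early and late tissue, and storage cannot change those proportions. The blend is also the very material whose stability is in question. The standard storage analysis is therefore correct.

Treat each sachet as one observation, averaging any repeat injections, and express concentrations on a dry basis. For each compound, regress concentration on time, with a common starting value and a separate slope for each storage condition. If loss is approximately first order, fit ln C = ln C₀ − kt, where C₀ is the initial concentration, t is time and k is the rate constant. Compare the rates with their confidence intervals, and report them as applying to this batch.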